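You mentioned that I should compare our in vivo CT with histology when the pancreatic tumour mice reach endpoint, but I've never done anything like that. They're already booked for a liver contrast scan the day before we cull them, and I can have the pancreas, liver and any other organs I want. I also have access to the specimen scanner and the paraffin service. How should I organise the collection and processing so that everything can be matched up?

Use the specimen scan as the bridge between live CT and slides, keeping one orientation throughout. First find out which liver agent is booked. Iohexol largely clears overnight, but nanoparticle agents persist in liver and spleen. Fenestra LC also accumulates slowly in spontaneous KPC pancreatic tumours, leaving bright patches by 24 hours that you can map to histology. Uptake is uncertain with other models or agents, so check your first mice.

1. Scan before contrast as well as after, and practise the collection on a spare mouse. With Fenestra LC, rescan just before culling, about 24 hours after injection.
2. At cull, photograph the organs in place. Promptly remove tumour, pancreas, spleen and duodenum together, since pancreas autolyses quickly. Ink the cranial and dorsal surfaces different colours.
3. Keep liver lobes separately labelled, and take a kidney, plus lungs for metastases. To confirm uptake, quickly scan the fresh tumour beside liver and spleen (bright references) and kidney (dim), as paraffin processing is likely to remove lipid contrast.
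4. Fix in at least ten volumes of 10% neutral buffered formalin for 24 to 48 hours, bisecting large tumours axially, then transfer to 70% ethanol.
5. Scan sealed and immobilised at about 10 to 20 µm. Skip iodine staining initially, as it masks retained agent and shrinks tissue.
6. Cut 3 mm slabs in the CT's axial plane, photograph them, and cassette them cranial face down. Include bright and dim regions, since both can be tumour.
7. Scan the paraffin blocks, then request 4 µm sections at recorded depths every 250 to 500 µm, with H&E, picrosirius red and unstained spares.

Match slides to block, block to specimen, and specimen to live CT. Use vessels and outlines as landmarks, because processing often shrinks dimensions by 10 to 20%.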